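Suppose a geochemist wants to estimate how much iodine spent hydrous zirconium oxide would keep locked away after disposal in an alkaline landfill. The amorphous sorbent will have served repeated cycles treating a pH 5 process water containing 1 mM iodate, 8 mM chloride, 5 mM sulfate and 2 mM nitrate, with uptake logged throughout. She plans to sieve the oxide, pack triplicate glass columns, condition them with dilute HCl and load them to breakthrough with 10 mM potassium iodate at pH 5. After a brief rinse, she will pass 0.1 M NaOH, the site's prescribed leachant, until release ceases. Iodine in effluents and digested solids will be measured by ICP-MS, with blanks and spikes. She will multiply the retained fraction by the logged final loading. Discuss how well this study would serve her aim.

The final multiplication is where I would start, because it assumes that a fraction measured on one solid applies to another. The columns hold fresh oxide loaded once from 10 mM iodate alone. The waste will have seen repeated cycles at a tenth of that concentration, with five sulfate ions for every iodate.

Would the fraction survive that difference? Hydroxide should displace accessible iodate readily, so what remains is probably on unusually strong sites or trapped within the solid. If that pool has a limited capacity, heavy loading mostly adds removable iodate and lowers the retained fraction. Applying that fraction to a more lightly loaded waste would underestimate retention. Chloride and nitrate compete weakly, but sulfate binds zirconium oxide well and could occupy the strong sites, pushing the error the other way. Repeated cycling also gives the amorphous solid time to condense around iodate, so resistant iodine could accumulate with little relation to the final loading. I see no reason for these effects to cancel, and the uptake log records how much went in without revealing how it is held.

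Other worries seem smaller to me. Sodium hydroxide is harsher than many landfill waters, but it is the prescribed leachant, so it defines a legitimate test. Iodine can be lost during acidic digestion or linger in the ICP-MS, but spikes, blanks and the balance between effluent and solid should expose that. Dissolved iodate left after a brief rinse could inflate the apparent release, though probably only slightly against a loaded column.

I am fairly confident that the study risks giving a precise answer for the wrong material, although I cannot predict the direction of the error. I would make one change: leach oxide that has actually been through service, or through the same cycles with the full process water, and take the iodine remaining per gram in its digest as the estimate. The leaching and analysis can stay as planned.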